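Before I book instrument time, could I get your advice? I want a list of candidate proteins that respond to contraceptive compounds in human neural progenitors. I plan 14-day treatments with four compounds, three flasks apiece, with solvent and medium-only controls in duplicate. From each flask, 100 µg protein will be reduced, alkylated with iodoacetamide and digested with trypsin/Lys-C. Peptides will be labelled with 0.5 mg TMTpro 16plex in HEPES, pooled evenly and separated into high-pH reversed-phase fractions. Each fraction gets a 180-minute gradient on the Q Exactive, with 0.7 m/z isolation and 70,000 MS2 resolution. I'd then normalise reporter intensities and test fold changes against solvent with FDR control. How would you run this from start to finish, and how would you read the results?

Let's follow the protein from the flask. We have twelve treated samples and four controls, which fill one 16plex exactly. We keep solvent concentration and harvest density matched, then wash well so that medium proteins don't count towards our 100 µg. After reduction, alkylation and digestion, the peptides meet the tag, which any stray amine could consume. HEPES is suitable and a 5:1 tag-to-peptide mass ratio is ample, provided we haven't carried in Tris or ammonium salts. We check a small aliquot for roughly 98% labelling or better, quench with hydroxylamine, pool and desalt. From here, losses during fractionation are shared across channels.

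Could the tags themselves invent changes? The closest reporters are about 6 mDa apart, which 70,000 resolution separates. Isotopic impurities move a few percent between channels, so we apply the lot corrections and scatter the groups across channels. Neither effect should create a substantial, consistent change across several peptides.

Next, other peptides can enter the isolation window with ours. Fractionation and the 0.7 m/z window limit this, and the remainder mostly pulls ratios towards one. With 20% unchanged background, a true doubling reads as 1.8. We may miss subtle responses, but we should rarely gain false ones.

So we can book the time and run this as planned. We acquire with HCD at a normalised energy around 32 and a first mass low enough to include reporter 126. We search with TMTpro on lysines and N-termini plus carbamidomethyl cysteine, at 1% identification FDR, and discard weak or heavily co-isolated spectra. We then summarise to proteins, normalise, and use moderated tests against solvent at 5% FDR, with medium-only flasks revealing solvent effects. Hits supported by several peptides are credible candidates for real abundance changes, probably somewhat understated, while absence from the list does not establish a lack of response.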